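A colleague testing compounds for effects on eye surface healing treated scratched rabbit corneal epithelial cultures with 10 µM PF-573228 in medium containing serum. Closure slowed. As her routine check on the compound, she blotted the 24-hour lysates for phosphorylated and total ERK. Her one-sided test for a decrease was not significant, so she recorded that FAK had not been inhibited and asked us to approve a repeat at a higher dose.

The verdict on FAK rests entirely on ERK, measured once with a test that cannot detect an increase. A working FAK inhibitor can send phospho-ERK well above vehicle within an hour and hold it up at 24 hours, while FAK phosphorylation and migration drop. That occurs in Caco-2 cells. Findings elsewhere include decreases and no change, so she must determine how her corneal cultures respond.

She should postpone the higher dose, which increases the risk of off-target effects, and probe her remaining lysates for FAK-pY397 and total FAK. A lower ratio shows inhibition whatever ERK did.

Next she should repeat the original dose, harvesting at one hour and 24 hours with vehicle controls for each. For both kinases, she should divide phospho/total in treated cultures by phospho/total in the controls and apply a two-sided test, using her existing scatter to plan replication.

If ERK changes direction between harvests, intermediate times will locate the switch. If it rises, she needs a dose series and a chemically unrelated inhibitor before attributing that rise to FAK.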